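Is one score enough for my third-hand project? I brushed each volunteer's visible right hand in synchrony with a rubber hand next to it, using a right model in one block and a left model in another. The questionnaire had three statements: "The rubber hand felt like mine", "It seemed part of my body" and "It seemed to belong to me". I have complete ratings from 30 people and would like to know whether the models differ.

Most people would average the three ratings and run a paired t-test, and that is right here. Averaging causes trouble in this setup when it includes ratings of touch on both hands, which can stay high with a wrong-sided model and mask a fall in ownership. All three of your statements ask about ownership, so that dilution cannot occur. Calculate each volunteer's mean for each block, subtract left from right, and test those differences against zero with 29 degrees of freedom. Report the mean difference and its confidence interval.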